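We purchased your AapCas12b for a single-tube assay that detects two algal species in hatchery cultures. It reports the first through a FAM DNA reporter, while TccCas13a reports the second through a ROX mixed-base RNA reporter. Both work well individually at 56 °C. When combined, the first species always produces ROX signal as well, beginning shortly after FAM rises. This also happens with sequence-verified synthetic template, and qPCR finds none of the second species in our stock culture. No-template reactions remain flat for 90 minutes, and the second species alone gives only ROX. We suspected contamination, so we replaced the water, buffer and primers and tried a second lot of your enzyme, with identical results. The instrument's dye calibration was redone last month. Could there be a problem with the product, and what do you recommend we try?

The likeliest explanation is that activated AapCas12b is cutting your ROX reporter. Its collateral activity favours single-stranded DNA, but can extend to RNA, including the mixed-base reporters used with TccCas13a. That fits ROX following FAM, the flat blanks and identical results with two lots, so a faulty product is unlikely. Your controls also argue strongly against contamination.

This pairing does not give crosstalk in every setup, so confirm it first. Run the first species' synthetic template in triplicate under these conditions, alongside no-template and second-species controls:

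1. Use the complete mix as your reference.

2. Omit TccCas13a and its guide, keeping both reporters. Persistent ROX shows that Cas13a is not responsible.

3. Omit the Cas12b guide. If ROX disappears here but persists in condition 2, it depends on Cas12b activation. If it persists here but disappears in condition 2, Cas13a is recognising a product of the first species, and its guide or primers need redesigning.

4. Omit the ROX reporter. Any remaining rise in that channel is optical bleed-through, although this is unlikely given the delay and recent calibration.

If cross-cleavage is confirmed, the best fix is a poly(U) reporter, which AapCas12b tends to spare, with HheCas13a in place of TccCas13a. HheCas13a prefers poly(U), whereas TccCas13a cuts it only modestly. Check that the reporter contains no DNA bases, since these would make it a much better Cas12b substrate, and test it against each activated enzyme separately. HheCas13a can give little or no signal in one pot, so screen primers and matching guides before committing. Start at 56 °C for one hour with 80 nM of each enzyme and guide complex, 4 µM poly(T) FAM reporter and 1 µM poly(U) ROX reporter.

Meanwhile, try AapCas12b and its guide at a half, a quarter and an eighth of the current concentration, keeping the lowest that preserves your detection limit. Raising the FAM DNA reporter concentration twofold may also help by competing for the enzyme.

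Check that abundant first-species template alone leaves ROX at baseline. Then validate the final conditions with a small amount of the second species in a 100-fold to 1,000-fold excess of the first, because a time cutoff or background subtraction could hide real low-level contamination. Until then, running the two assays in separate tubes will give you dependable results.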